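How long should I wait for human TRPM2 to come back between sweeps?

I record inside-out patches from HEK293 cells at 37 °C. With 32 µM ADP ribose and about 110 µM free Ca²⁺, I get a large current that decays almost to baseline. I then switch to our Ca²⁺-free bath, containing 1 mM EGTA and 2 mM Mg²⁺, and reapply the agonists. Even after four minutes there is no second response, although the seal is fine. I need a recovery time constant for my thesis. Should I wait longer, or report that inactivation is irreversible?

Replace the EGTA wash with one containing 10 mM CDTA, no Mg²⁺ and no ADP ribose. EGTA leaves about 1 nM free Ca²⁺, which closes the channels but appears too high to empty their inactivated state. If Ca²⁺ favors inactivation, that state must bind it more tightly, and

recovery rate ≈ k₀ / (1 + [Ca²⁺]/K),

where k₀ is the Ca²⁺-free rate and K is the inactivated state's apparent dissociation constant. CDTA brings Ca²⁺ to low picomolar levels, where you can expect partial recovery.

1. Prepare 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, adjusted to pH 7.1 with NaOH. Mg²⁺ would compete for the chelator, and ADP ribose would stabilize the Ca²⁺-bound inactivated state.

2. Add 10 µM dioctanoyl-PIP₂ and 200 µM AMP to every bath solution to maintain PIP₂ and block TRPM4-like currents. Buffer the pipette solution with 1 mM EGTA.

3. Before using a different chelator, estimate free Ca²⁺ as apparent Kd × total contaminating Ca²⁺ / unbound chelator concentration. Levels between low picomolar and 1 nM are untested.

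4. Inactivate as you do now, wash, and probe with 1–2 s agonist pulses using fast exchange. Keep the pulses few, because recovered channels inactivate again unusually quickly.

5. Sample from ten seconds to several minutes. Fit normalized peaks against cumulative wash time, excluding the pulses, and report both the time constant and the plateau.

6. Give one patch equally long EGTA and CDTA washes, in that order. Recovery only after CDTA supports Ca²⁺ trapping. Zebrafish TRPM2, which recovers fully in EGTA, makes a positive control.

The human evidence is only qualitative. The picomolar figure is calculated from 25 °C constants, and CDTA might also strip structural metals. Recovery in this wash does not imply recovery in cells, where Ca²⁺ is far higher.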